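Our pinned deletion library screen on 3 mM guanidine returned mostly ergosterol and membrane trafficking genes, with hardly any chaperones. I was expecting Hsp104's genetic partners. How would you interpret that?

Your screen most likely measured how cells cope with guanidine itself. Guanidinium is a cation, and ergosterol and trafficking mutants have altered permeability, transporter turnover and ion handling, so they may accumulate more or tolerate it less well. They also turn up in many unrelated drug screens. Guanidine may interfere with sterol synthesis too, though this is unproven.

The shortage of chaperones is unsurprising. Although 3 mM inhibits Hsp104 enough to cure prions, Hsp104 is largely dispensable for unstressed growth. Many of its partners are also redundant, or essential and therefore absent from the library.

If you screened at room temperature, compare wild type with and without drug, since 3 mM is nearly harmless at 30°C but can inhibit growth at about 22°C. If it struggled, retest your hits at 30°C or a lower dose.

The deciding experiment is to cross hsp104Δ into 10 to 20 top hits, then spot singles and doubles on 0, 1, 3 and 5 mM guanidine alongside wild type at 30°C. A true partner should be sick with hsp104Δ without drug, with little further effect from guanidine. If the double grows normally and remains drug sensitive, the effect is independent of Hsp104. For quicker triage, test NaCl and hygromycin B, since shared sensitivity suggests a general cation or membrane defect.

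To find partners, I'd run an SGA with an hsp104Δ query, scoring at 30°C and 37°C, or measure survival after heat shock, where Hsp104 matters most. Check its existing interactions in TheCellMap first. Your present data are also worth reranking with known multidrug sensitivity genes set aside, as weaker, more specific hits may lie underneath.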